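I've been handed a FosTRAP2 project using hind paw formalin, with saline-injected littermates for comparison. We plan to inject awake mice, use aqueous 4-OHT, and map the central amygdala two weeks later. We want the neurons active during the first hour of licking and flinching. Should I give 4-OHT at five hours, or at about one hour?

Anesthesia would ordinarily worry me, since it activates this region, but these mice will be awake. The sham gives me more pause, because an active control distorts any comparison made against it. A spent nitric oxide donor, for instance, can suppress receptor signaling, probably through its decay products. In formalin work, the injection itself raises amygdala labeling at short delays, which is why people studying sensitization wait five hours for it to subside.

But that delay only improves the contrast when the wanted activity outlasts the response to the needle. Our target is defined by the first hour. Waiting would favor neurons active as sensitization develops and could lose those that fire only during acute pain.

For this question, the conventional short delay is the right one. I'll give 4-OHT at about an hour, treat the saline littermates identically, and make the comparison as planned.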